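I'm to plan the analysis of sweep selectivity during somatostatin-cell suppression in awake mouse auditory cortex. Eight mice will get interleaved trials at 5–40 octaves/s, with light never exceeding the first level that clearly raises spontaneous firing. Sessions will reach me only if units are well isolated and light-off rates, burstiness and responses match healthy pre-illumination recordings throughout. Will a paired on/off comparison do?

My controls come from tissue that has already been treated, so any lasting harm would be in them too. Barium chloride injury sets such a trap in muscle, killing many of the stem cells whose activation it's supposed to reveal. Here, strong silencing could leave cortex unresponsive and persistently bursty, probably flattening the on/off difference. That risk is unmeasured and labs' results conflict, so each preparation needs checking.

But the bias requires a changed light-off state, and the entry rule already checks for exactly that. My sessions will be gently titrated ones whose original state survived. I'll do the usual analysis: subtract each condition's own 200 ms baseline, set negative responses to zero, calculate |U − D|/(U + D) from upward and downward responses, and compare on with off within each mouse.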